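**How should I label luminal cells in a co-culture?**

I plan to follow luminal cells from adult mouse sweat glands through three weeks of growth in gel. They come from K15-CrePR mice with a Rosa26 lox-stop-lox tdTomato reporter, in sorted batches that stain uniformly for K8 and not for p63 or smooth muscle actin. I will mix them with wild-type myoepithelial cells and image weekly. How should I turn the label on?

**Best answer**

Dilution during growth won't matter, since daughters inherit your recombined reporter.

You are letting one marker define a population, which misleads when another population also displays it. For instance, discarding CD45-positive cells as white blood cells also discards some circulating tumour cells, which probably acquire the marker from white-cell vesicles.

In intact sweat glands, K15 appears to broaden with age, so adult induction can mark myoepithelial cells too. Luminal-only tracing there calls for dosing on postnatal days 5–9 and ageing the mice, with a co-staining check because labs' findings vary.

But that error requires myoepithelial cells carrying the driver and reporter. Yours are wild-type, and your transgenic cells are independently identified as luminal. Keep the adult donors, add RU486 to the medium at the start, wash it out, and image as planned.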